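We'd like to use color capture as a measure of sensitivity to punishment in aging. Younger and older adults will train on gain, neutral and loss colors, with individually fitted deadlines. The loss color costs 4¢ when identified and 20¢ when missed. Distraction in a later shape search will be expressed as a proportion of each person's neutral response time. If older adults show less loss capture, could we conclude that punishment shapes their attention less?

General slowing with age is the obvious concern, and your proportional scores make reasonable allowance for it.

The harder problem is that your supposed punishment is the best result available on those trials. People tend to repeat whatever gets them the best available result, so a measure built this way can track reward learning under another name. Identifying your loss color rescues 16¢. Capture after such training probably reflects that benefit, though the explanation hasn't been directly established. An older group that learned less from savings would look insensitive to punishment, even if its response to punishment were unchanged.

To study punished attention, attach the cost to identifying the color, and make errors and timeouts worth zero for every color. Use a 10¢ deduction on 80% of correct loss trials and a 10¢ bonus on the others. Swap the proportions for gain, and leave neutral at zero. Be prepared for little loss capture in either group, which may make it a poor measure of individual differences.

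You might fear mass refusal, but participants who hear only that winning and losing are possible generally continue to answer. Don't assume that for your older group until you have piloted their accuracy and timeouts across blocks. Always draw the next target from the color that trails in correct responses, so that successful practice is matched within each person. Then ask everyone what drove their winnings, count any reference to color as awareness, and test in each age group whether aware people show more loss capture. That pattern would suggest they were seeing the target and choosing not to answer.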